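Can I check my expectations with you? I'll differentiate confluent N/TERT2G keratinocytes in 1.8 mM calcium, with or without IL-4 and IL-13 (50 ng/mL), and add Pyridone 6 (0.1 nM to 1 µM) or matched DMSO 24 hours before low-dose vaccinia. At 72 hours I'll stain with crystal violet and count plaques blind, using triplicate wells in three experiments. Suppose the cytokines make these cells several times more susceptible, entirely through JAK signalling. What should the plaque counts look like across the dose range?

I'd expect the cytokine wells with DMSO to have several times more plaques than those without cytokines, and Pyridone 6 to close that gap along a sigmoid curve. There should be little change at 0.1–1 nM, then a fall somewhere around tens to a few hundred nanomolar, as a rough estimate.

Could sick cells produce the same fall? The drug would have to impair them enough to cut plaque formation severalfold. That's unlikely in confluent, differentiating keratinocytes at 1 µM or less, which is an ordinary working range for this inhibitor. General toxicity would also lower counts in your wells without cytokines, and substantial cell loss would show as thin or patchy crystal violet staining between plaques. Your design would expose it.

So the straightforward expectation holds. Counts in the cytokine wells should drop with dose and approach the no-cytokine level by 1 µM, levelling off there instead of heading to zero, while the wells without cytokines stay low and roughly flat.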